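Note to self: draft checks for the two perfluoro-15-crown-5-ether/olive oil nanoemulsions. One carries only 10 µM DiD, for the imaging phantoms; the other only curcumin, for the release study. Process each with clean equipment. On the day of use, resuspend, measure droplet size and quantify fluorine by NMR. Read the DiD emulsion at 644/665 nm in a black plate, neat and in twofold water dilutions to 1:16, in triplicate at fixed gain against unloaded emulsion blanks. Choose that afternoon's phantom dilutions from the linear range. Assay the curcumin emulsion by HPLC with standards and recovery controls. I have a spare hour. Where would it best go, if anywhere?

DiD absorbs strongly enough that 10 µM could attenuate the excitation light in a neat well, and the droplets will add scattering. The top of the fluorescence curve may therefore flatten. The series already runs down to about 0.6 µM, though, with five concentrations in triplicate at fixed gain, so it should show where proportionality holds. Excitation and emission are only 21 nm apart, which makes stray scattered light plausible, and unloaded emulsion is the appropriate blank for that.

Dilution with water separates droplets without changing the dye concentration within them. Since DiD will sit in the oil or at the interface rather than in the fluorocarbon, any local self-quenching would persist throughout the series. Does that matter here? It would if I were optimizing dye loading or measuring quantum yield. For choosing dilutions of this same emulsion, constant brightness per droplet is all I need, and a fixed degree of quenching simply changes the slope.

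Curcumin is fluorescent too, but it is in a separate preparation handled with clean equipment, so there is no realistic route to an interaction with DiD. It also absorbs far to the blue of 644 nm. Its own weaknesses are degradation and incomplete extraction from an oily sample. HPLC with standards measures the intact compound, and the recovery controls address extraction, giving the release study a sound figure for its starting content.

The dense fluorocarbon droplets could settle, and either emulsion could coarsen during storage. Resuspending and sizing on the day of use deal with those possibilities, while NMR measures the fluorine actually present without assuming that it tracks the dye. Choosing the phantom dilutions that same afternoon leaves little time for drift. A longer stability series or a test of dye transfer into serum would answer questions about storage or biological use that these phantoms do not raise.

I cannot find an extra measurement likely to change what happens to either emulsion. I would keep the checks as drafted and leave the spare hour free.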